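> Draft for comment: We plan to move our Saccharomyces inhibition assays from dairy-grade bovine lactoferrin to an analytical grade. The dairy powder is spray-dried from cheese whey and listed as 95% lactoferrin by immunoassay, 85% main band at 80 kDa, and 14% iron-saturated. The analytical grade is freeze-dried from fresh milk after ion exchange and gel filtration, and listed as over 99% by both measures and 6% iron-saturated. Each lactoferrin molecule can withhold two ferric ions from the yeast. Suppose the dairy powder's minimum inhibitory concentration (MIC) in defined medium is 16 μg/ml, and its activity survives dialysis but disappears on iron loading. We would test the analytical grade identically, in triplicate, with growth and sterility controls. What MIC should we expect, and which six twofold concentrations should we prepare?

Scaling by free iron-binding capacity predicts an MIC of about 13 to 14 μg/ml, which would read as 16 on a twofold series. That holds only if intact lactoferrin, acting by withholding iron, accounts for the dairy powder's potency.

At 80 kDa, 16 μg/ml is 0.2 μM protein, with room for roughly 0.3 μM iron. The medium's iron content is unstated, but ordinary yeast nitrogen base supplies about 1.2 μM. Unless this medium is unusually low in iron, simple sequestration looks insufficient, and something else probably contributes.

The specifications suggest a candidate. The dairy powder is 95% lactoferrin by immunoassay but only 85% full length. The methods are not strictly comparable, yet the gap is consistent with cleaved lactoferrin that antibodies still recognize. Cheese whey has been exposed to rennet and starter proteases, and proteolysis of lactoferrin is known to release cationic fragments that are much more antifungal than the parent. Fresh milk avoids most of that exposure, and gel filtration removes free fragments. Spray drying could also damage the protein, but mere inactivation would not explain potency beyond its binding capacity.

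Survival through dialysis argues against salts or small preservatives. It does not exclude fragments, which may be too large to escape or remain associated with the parent protein. Loss of activity on iron loading looks more decisive, but iron also stabilizes lactoferrin's compact form, and fragments may need iron stress from the intact protein to inhibit growth. Neither observation shows that intact lactoferrin is sufficient at this dose.

The analytical grade is therefore more likely to be weaker, despite its purity. The working prediction is an MIC of at least 64 μg/ml, plausibly several hundred, with moderate confidence in the direction and little in the size. Prepare 16, 32, 64, 128, 256 and 512 μg/ml, running the dairy powder alongside so that growth at every concentration could be attributed to the preparation. Unchanged potency would still show as inhibition in the lowest well.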